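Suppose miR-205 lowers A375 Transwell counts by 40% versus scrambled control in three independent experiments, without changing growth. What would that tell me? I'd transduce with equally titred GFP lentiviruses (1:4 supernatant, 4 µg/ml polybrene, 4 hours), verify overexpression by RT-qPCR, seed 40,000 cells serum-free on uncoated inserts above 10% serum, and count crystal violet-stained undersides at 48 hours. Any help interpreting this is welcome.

The first thing to consider is whether transduction itself slows the cells. Polybrene alters membrane charge, viral supernatant brings spent medium and can provoke stress responses, and GFP and hairpin expression burden the cell. However, your scrambled control shares these exposures at equal titre. They would have to differ enough between arms to cut counts by 40% while sparing growth, which is unlikely after such a mild, brief treatment.

The assay steps could also affect counts independently of movement. Serum withdrawal stresses cells, serum proteins coat the bare membrane and support attachment, and the gradient fades over 48 hours while cells keep dividing. Both arms share these conditions, and unchanged growth makes a large difference in cell number unlikely. Crystal violet also stains debris and pore edges, but you are counting cells, and neither GFP nor pigment in essentially amelanotic A375 should interfere.

With overexpression confirmed, you could conclude that miR-205 reduces A375 Transwell migration towards serum by about 40%, independently of growth. Call it migration, since uncoated inserts do not test matrix invasion. The result would not identify the target gene or distinguish effects on motility, adhesion and directional sensing.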